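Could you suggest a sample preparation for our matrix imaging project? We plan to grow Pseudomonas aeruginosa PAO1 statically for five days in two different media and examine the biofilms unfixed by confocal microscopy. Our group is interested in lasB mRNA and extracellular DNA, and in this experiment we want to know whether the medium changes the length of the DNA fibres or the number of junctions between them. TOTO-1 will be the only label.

Stain the biofilms as they are, with as little handling as possible.

Preparation would need an extra step if you were locating lasB mRNA on these fibres. In mature static PAO1 biofilms, lasB smiFISH probes leave intact fibres blank and label them after partial DNase I digestion. But your only label is TOTO-1, which stains intact extracellular DNA well, so no probe has to reach an RNA target. Digestion can also make fibres fainter and more fragmented, which would distort both of your measurements.

Grow several independent biofilms in each medium. Rinse them gently, stain with 2 µM TOTO-1 for 15 minutes, and collect confocal stacks at the same settings for both groups. Set the contrast on the fibres, since dead cells stain brightly and can make fine strands hard to see. Trace the network with one consistent threshold, then calculate fibre length and junctions per unit volume for each biofilm.

Go ahead with undigested samples, and compare the media using each biofilm as one replicate.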